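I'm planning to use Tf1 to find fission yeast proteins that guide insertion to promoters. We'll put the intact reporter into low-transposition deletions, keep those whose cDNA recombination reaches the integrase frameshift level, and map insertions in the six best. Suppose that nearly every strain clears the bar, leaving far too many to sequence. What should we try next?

Look at how the bar was made. It comes from a lesion much broader than the activity it is supposed to test, and whatever else such a lesion destroys gets counted toward that activity. In E. coli, a library deletion of the activator yqhC also clips its target gene, so the target seems wholly dependent on the activator regardless of the truth.

Here the broad lesion is the frameshift. It stops integration, but also eliminates a protein that helps Tf1 cDNA recombine even when catalytically inactive. Your strains can keep that help and clear the bar despite poor expression or import, so you could spend your sequencing on early defects.

I would rescore against several stable active-site mutants, verified as unable to integrate. These retain around two-thirds of wild-type recombination, whereas the frameshift retains about 45%. Use liquid cultures, as patches can miss severalfold drops. If your baseline is 0.67, a cutoff near 0.60 is reasonable. Then blot the survivors for Gag and integrase, and choose your six from those with more than half the normal amount of each.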